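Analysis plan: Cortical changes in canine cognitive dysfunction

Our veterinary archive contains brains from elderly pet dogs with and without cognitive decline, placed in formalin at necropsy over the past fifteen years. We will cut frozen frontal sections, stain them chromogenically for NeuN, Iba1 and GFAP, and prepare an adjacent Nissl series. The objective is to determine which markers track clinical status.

The usual first move would be to buy a popular NeuN monoclonal and compare group means. That risks scoring long-stored brains as depleted of neurons, because antibodies to one protein can tolerate formalin very differently.

**We will qualify the antibody first.** Our lead candidate is mouse ab104224 from Abcam, starting at 1:5,000, which can remain usable in human cortex for two decades. Rabbit ab177487, though also monoclonal, is effective at a year and unreliable from about five. The evidence is narrow, varies by laboratory and may not transfer to dogs. We will therefore run both on our earliest and latest accessions, accepting only an antibody that labels neurons throughout the gray matter in each. One development time will then apply to every section.

**We will model each stain separately.** Dogs will be matched on time in fixative and imaged with constant settings, with fields averaged per animal. Where matching is incomplete, we will fit:

intensity = b0 + b1 × clinical status + b2 × fixation years.

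We anticipate a negative b2 for NeuN, Iba1 and Nissl, and possibly a positive one for GFAP, so no stain will be used to normalize another.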